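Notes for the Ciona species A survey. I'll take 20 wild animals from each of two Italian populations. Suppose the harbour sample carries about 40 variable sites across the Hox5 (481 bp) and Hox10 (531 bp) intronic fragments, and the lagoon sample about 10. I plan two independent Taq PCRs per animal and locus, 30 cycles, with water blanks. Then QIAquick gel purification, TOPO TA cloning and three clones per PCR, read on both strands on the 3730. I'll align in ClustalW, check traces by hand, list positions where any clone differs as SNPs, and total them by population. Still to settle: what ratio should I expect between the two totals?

Your true ratio is four to one, so the question is what the handling adds to each total. Water blanks reveal contamination, and gel purification should add little sequence change if you keep UV exposure brief. Taq, however, miscopies bases without proofreading, and TOPO cloning then isolates single molecules, mistakes included. The bacteria copy each mistake faithfully, so it gives a clean peak on both strands and survives your trace checks.

You will read 120 clones per locus in each population, across 1,012 positions in total, or about 121,000 bases. After 30 cycles, a rough allowance is 0.5 to 2 errors per thousand cloned bases. Allowing for repeat hits, that makes roughly 60 to 210 falsely variable positions per population. Just five in each would lower your ratio to three, so this is much too large to ignore. The duplicate PCRs could identify these errors, but counting any position where any clone differs throws that protection away.

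At one error per thousand bases, you would count about 150 sites in the harbour and 125 in the lagoon. As written, therefore, expect a ratio of roughly 1.2, plausibly 1.1 to 1.4, with the two populations looking misleadingly alike.

To recover something near four, accept a variant only when it appears in both independent PCRs from the same animal. Agreement among clones from one PCR is insufficient, because they can share an early error. With three clones per reaction, a given allele in a heterozygote appears in both sets only about 77% of the time, so resolve unconfirmed variants with more clones or direct sequencing of fresh product. A proofreading polymerase would also cut the background greatly, though you would need to A-tail its products for TA cloning.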